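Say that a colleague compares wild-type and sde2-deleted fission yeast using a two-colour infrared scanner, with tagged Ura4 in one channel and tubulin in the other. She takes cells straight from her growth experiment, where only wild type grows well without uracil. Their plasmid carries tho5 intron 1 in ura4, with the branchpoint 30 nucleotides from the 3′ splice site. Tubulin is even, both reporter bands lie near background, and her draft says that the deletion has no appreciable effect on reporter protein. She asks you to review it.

The draft's conclusion does not follow from these lanes. Even tubulin shows that similar amounts of extract reached the membrane, but a reduction cannot be judged against a wild-type reporter band that is itself barely present. The scanner will assign numbers to both bands, and their ratio will mostly reflect background subtraction.

The trouble lies in carrying the growth construct over to the immunoblot. At this spacing, the intron is spliced poorly even in wild type. It distinguishes the strains well on plates, yet leaves little protein to compare, whether the antibody is read by fluorescence or on film.

She should put a version with a spacing of about 21 nucleotides into both strains and repeat the blot. A lane of wild type carrying a 9–12-nucleotide version will confirm that the reporter channel works. Both strains will grow without uracil with the 21-nucleotide plasmid, but their protein levels will be easier to tell apart.

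She should keep her plate result, delete the claim of no effect, and quantify the reporter-to-tubulin ratio from the new blot.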